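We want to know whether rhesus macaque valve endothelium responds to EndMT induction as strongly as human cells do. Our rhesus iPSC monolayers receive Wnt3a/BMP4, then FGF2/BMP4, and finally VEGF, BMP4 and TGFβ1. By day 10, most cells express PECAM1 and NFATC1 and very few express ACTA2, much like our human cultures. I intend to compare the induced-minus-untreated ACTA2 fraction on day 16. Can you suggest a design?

An apparent species difference could come entirely from the untreated wells. Cells specified with BMP4 and TGFβ1 can acquire a mesenchymal identity after a convincing day-10 stain. Whichever culture drifts sooner would then seem less responsive.

Without proof of stability, start both again using only VEGF for specification. On day 4, seed 100,000 progenitors/cm² on Matrigel in E6 plus 100 ng/mL VEGF-165, with 10 µM Y27632 for one day. Refresh on alternate days. At day 10, measure yield by flow cytometry and collect baseline samples. Maintain controls at 100 ng/mL VEGF, and replace it in induced wells with 100 ng/mL FGF2 plus 50 ng/mL TGFβ1.

This recipe rests on limited human evidence, findings differ among labs, and it may not transfer to rhesus cells. Check every line by staining untreated wells through day 16. They should preserve their cobblestone appearance, PECAM1 and nuclear NFATC1, with COL1A1, POSTN, CDH2 and TWIST1 near baseline. Compare responses only among lines that pass, using several per species.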